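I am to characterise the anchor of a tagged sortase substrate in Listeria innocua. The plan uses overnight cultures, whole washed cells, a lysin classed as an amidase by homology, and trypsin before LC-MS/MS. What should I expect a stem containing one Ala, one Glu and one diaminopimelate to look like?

I would be naming a molecule by its size, and unrelated origins can give identical sizes. Small-RNA sequencers meet this when viral RNA scraps are as long as true silencing RNAs and get counted with them.

My expected molecule is a tripeptide starting at L-Ala. A tetrapeptide without its first alanine also adds 372.164 Da, so I could report an amidase product that isn't there.

Intact C. difficile treated with the presumed amidase CD27L yields stems starting at D-Glu, with any alanine most likely last. The cause is unknown, so for Listeria I can only suspect it. I'll list both forms and fragment the peptide. Losses of 129.043 and 89.048 Da would support Glu first and alanine last, whereas 71.037 and 200.080 Da would support the tripeptide. The order stays provisional until several ions agree.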